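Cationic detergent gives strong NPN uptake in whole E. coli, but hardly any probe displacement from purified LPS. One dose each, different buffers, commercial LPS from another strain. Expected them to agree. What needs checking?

They needn't agree. NPN reports outer membrane disruption, which a detergent can cause largely through hydrophobic insertion, while displacement requires it to compete with the probe for lipid A. Your result could be real, but I'd check dose and buffer before concluding that.

Dose comes first, because the detergent-to-LPS ratio may be very different in the two assays. Your dose could be too low or too high, since a detergent's displacement signal can peak and then fall, probably because mixed micelles with LPS quench the released probe. Run a twofold series in both, from well below the MIC to about four times it, with polymyxin B alongside. Use the same buffer, such as 5 mM HEPES at pH 7.2, since salt and especially magnesium or calcium weaken cationic binding. If polymyxin also fails to displace, the problem is the assay, so confirm that LPS quenches the probe, assuming it's BODIPY-TR cadaverine, and titrate the LPS down to the least that gives a good window.

On the same plate, include detergent with each dye alone. NPN fluoresces in micelles, so a strong signal without cells would undermine your uptake result. Detergent can also alter the displacement probe's fluorescence and mask its release. Neither a clean blank nor staying below the critical micelle concentration excludes quenching that needs LPS, so judge binding from the rising part of the curve.

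The LPS source is the last thing I'd pursue, though core structure and lipid A modifications can matter. If the mismatch persists, try LPS matching your strain's chemotype, which is rough for K-12. If polymyxin works, the blanks are clean and the detergent still barely displaces at any dose, report permeabilisation with little detectable competition for the probe's site.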